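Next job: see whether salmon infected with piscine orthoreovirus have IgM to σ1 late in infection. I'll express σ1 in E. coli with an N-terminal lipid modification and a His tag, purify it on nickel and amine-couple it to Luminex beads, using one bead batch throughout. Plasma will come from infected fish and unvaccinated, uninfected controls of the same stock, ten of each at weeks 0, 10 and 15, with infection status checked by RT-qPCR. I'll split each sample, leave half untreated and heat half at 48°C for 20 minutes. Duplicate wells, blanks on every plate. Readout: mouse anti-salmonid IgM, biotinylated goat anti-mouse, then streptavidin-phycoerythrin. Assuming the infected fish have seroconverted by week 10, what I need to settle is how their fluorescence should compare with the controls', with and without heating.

The beads will report any IgM that sticks, including IgM bound to the lipid, the His tag or residual E. coli material. Salmon have abundant natural, polyreactive IgM, so some background is expected. Controls of the same stock account for its baseline, although infection may raise it further. To explain the entire difference, that increase would have to rival the response to a large viral surface protein in fish that have seroconverted. A contribution is plausible, but dominance is unlikely. A bead carrying an unrelated protein with the same lipid and tag would measure it.

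Heating could also damage the antibody, since salmon IgM is less heat-stable than mammalian IgG. However, 48°C for 20 minutes is within the range used to inactivate salmonid complement while retaining useful antibody activity. Some signal may be lost, but erasing an established response would require extensive denaturation. Weak nonspecific binding and interference from heat-labile plasma components are more likely to decline.

Infected fish should therefore show higher fluorescence than controls at week 10, and probably still at week 15, both with and without heating. The groups should be similar at week 0, and controls should remain comparatively low. Untreated plasma will probably give higher, more variable background, while heated plasma should retain most of the specific signal and separate the groups more cleanly, even if absolute readings fall. Infected and control fish should be compared within the same week and treatment, with an excess over the unrelated-protein bead confirming σ1 specificity.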